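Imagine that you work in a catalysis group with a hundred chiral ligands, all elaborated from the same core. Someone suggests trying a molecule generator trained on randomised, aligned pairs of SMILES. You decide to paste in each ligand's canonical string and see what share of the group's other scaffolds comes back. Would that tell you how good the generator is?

It might badly undersell it. You see one molecule however it is written, but the model sees a sequence. We know this matters for ANNalog on orexin-2 antagonists built around one core. Lead with the core and you get about twice the scaffolds by beam search, or about four times by sampling.

So find your core with a substructure query, and keep scrambling the atom numbering until the written string gets through the core first. Check the output order, because starting on a core atom does not guarantee that. Next, hand the decoder those tokens as its own beginning, taking care not to pin down anything you hope to vary. That buys a little more. Sample five thousand times, and average the share of known scaffolds found, ignoring the one you started from.

Had your model learned only canonical strings, you would leave them alone. Yours did not, but catalysts are different territory. Give a few dozen ligands equal budgets in canonical, randomised core-late, core-first and forced-core form, compare recall and core retention, and grade the generator on its best format.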